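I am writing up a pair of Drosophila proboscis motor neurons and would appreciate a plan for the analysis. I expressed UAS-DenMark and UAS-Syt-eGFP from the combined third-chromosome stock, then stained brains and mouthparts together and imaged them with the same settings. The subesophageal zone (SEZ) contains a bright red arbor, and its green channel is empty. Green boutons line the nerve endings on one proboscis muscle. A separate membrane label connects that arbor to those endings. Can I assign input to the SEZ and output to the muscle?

The empty green channel in the SEZ is the detail that matters, and it means you can make the usual assignment. This stock has been described, on qualitative evidence only, as giving aberrant green staining in the SEZ with unrelated drivers. That causes trouble when someone reads green puncta there as local output, a claim that must wait for reporter flies lacking Gal4. You have no such puncta to explain. Your green signal sits in motor terminals that you have traced independently.

1. Use the membrane label to show the route from the cell bodies and central arbor through the nerve to the muscle.
2. Present both channels for the SEZ and for the muscle, with matching display settings.
3. Outline the DenMark territory against brain landmarks, and identify the muscle by its attachments.
4. Count the boutons through each terminal's stack, treating each fly as one replicate.

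Report that the labeling indicates dendrites in the SEZ and presynaptic terminals on the muscle, and that Syt-eGFP was not detected in the central arbor.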